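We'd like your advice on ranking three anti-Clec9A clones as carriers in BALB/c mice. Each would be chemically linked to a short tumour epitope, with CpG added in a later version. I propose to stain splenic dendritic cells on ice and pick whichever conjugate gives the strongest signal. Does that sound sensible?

Brightness could partly reflect cargo. In C57BL/6 cells, anti-DEC205 conjugates also bind through attached OVA257–264, and separately through CpG, though that may not extend to your system.

Compare each conjugate with its bare clone and an equally loaded isotype on Clec9A-high and Clec9A-low cells, below saturation. Preincubate parallel tubes for 15 minutes with 100 µg/ml unlabelled clone or 15 µM free peptide. If the peptide contributes, try a genetic fusion or longer peptide first. Repeat after adding CpG, including 5 µM non-stimulatory phosphorothioate oligonucleotide as a competitor. Rank the clones by receptor-dependent signal.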